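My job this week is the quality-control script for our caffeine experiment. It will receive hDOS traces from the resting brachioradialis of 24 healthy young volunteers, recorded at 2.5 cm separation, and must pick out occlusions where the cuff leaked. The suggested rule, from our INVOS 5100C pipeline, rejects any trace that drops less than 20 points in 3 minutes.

That rule would throw away good recordings. Saturation on hDOS falls at roughly half the INVOS pace or less, and recovery is slower too, so the old limits don't carry over. With our probe and about 4 mm of fat, I expect 4 points per minute initially, or only about 12 in total if that continues.

I'll pilot a few 3-minute occlusions at 50 mmHg above systolic, with the finger pulse confirmed gone, and set the script's limits from those traces, using this same probe and muscle.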